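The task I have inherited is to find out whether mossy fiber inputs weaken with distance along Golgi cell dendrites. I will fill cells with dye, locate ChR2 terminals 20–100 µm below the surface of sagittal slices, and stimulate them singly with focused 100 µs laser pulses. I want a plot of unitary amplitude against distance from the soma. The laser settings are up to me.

I will be comparing outputs from sites that receive unequal doses of the stimulus. That is harmless if each gives all or nothing. But when excitation is delivered right at the output site, the response can be graded, and differences in delivery can pass for differences in biology.

The energy needed to recruit these terminals can vary twentyfold, probably with depth and expression. One setting might drive a shallow terminal fully and barely engage a deep one. If distant contacts tend to lie deeper, I could manufacture a decline with distance. Matching every site at 50% failures could instead leave all the amplitudes too low.

The underlying trouble is that a barely recruited terminal can produce late, irregular successes at roughly 40% of its unitary amplitude, probably because gradual depolarization lets in less calcium. Evidence from other labs is mixed, so I need to see whether mine do.

Each terminal will get its own energy series, with 80–100 trials per step. I will plot failures, success amplitude, latency and jitter separately, and fit a sigmoid to the mean response so that I can normalize energy to half-recruitment. Only amplitudes from the start of the plateau, where timing is tight, will enter the distance plot. I will go no brighter, since that widens the activated area, and will verify isolation by shifting the small spot until the response disappears.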